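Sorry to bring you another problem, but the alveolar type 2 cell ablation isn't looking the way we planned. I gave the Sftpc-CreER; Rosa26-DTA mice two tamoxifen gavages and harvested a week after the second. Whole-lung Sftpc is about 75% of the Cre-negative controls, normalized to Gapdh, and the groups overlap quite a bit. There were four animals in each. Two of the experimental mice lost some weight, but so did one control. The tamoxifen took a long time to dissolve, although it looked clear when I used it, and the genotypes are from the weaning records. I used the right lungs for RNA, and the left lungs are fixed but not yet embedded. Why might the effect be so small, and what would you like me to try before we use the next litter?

My best bet is incomplete recombination, with surviving type 2 cells replacing the lost ones during the week before harvest. With four mice per group and that much overlap, though, 75% could mean either no ablation or a substantial one that has recovered. Your left lungs should help, so this cohort isn't wasted.

Before we use the next litter, please try these:

- Re-genotype all eight mice for Cre and DTA from spare tissue, since one misassigned animal could blur the result. Check whether the two experimental mice that lost weight have the lowest Sftpc, although tamoxifen and gavage alone can cause weight loss.
- Embed the left lungs and stain for proSP-C, LAMP3 and Ki67. Count type 2 cells per alveolar area, blinded. Near-normal numbers with increased proliferation suggest ablation followed by repair, while normal numbers without it suggest poor induction. Clearly reduced numbers would mean the qPCR understated the loss.
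- Run Lamp3 and Abca3 on your cDNA, adding a second reference gene such as Hprt. If our CreER is a knock-in that disrupts Sftpc, that allele alone could lower Sftpc relative to Cre-negative controls.

Tamoxifen normally takes hours to dissolve, so a clear solution was probably fine. Next time, make it fresh at 20 mg/ml in corn oil, shake it at 37°C protected from light, and check for crystals before dosing.

If the sections suggest repair, keep the dosing and harvest two to three days after the last gavage. If induction looks poor, pilot four or five daily doses of 100 mg/kg in about three mice, within our animal protocol, with the same early harvest. Check weight and breathing daily, because stronger ablation can make them sick. Use tamoxifen-treated CreER mice without DTA as controls.

If that still gives little loss, we should test our dosing in CreER mice carrying a tdTomato reporter without DTA, which will show whether delivery is the problem.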